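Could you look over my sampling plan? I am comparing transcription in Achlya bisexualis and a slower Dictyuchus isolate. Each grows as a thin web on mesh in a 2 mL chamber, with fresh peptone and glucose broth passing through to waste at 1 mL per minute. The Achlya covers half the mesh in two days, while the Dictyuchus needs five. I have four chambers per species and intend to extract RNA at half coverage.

Harvest at half coverage as you propose. Colony size misleads in a closed dish, where a mat can exhaust the free amino acids and keep gaining mass, so those cultures must be staged by assaying spent broth. Your chambers receive a full volume of fresh medium every two minutes, which leaves a thin web no fixed supply to run down. Keep flow and temperature the same for both species, freeze each web promptly, extract the samples in mixed batches, and treat each chamber as one biological replicate.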